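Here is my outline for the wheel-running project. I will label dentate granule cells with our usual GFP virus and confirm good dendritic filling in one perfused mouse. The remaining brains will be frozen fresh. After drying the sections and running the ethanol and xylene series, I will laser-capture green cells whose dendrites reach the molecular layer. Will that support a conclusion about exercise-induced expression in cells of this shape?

The plan will fail at cell selection. Soluble GFP becomes undetectable in fresh-frozen mouse brain processed this way, however good your perfused animal looks. Fusing the fluorophore directly to a transmembrane protein solves this: ChR2-YFP and eNpHR3.0-YFP both keep granule cell bodies and dendrites visible.

Optimized handling, with tissue embedded fresh and sections frozen until rapid dehydration, can leave EGFP diffusely marking somata. That would deserve a pilot if you needed only cell bodies. Your criterion is dendritic, so switch runners and controls to ChR2-YFP and label about a tenth of the granule cells.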